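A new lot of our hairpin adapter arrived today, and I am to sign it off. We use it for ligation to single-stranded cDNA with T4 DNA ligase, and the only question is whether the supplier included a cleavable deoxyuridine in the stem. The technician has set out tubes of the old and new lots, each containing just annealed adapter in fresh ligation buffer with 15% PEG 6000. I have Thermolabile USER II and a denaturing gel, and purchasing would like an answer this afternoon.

Seeing PEG and USER II together makes me pause over whether these need a column first. That matters in a completed, heat-inactivated ligation, where the enzyme leaves roughly nine tenths of the ligated product uncut unless I purify it into fresh buffer.

These tubes, though, hold only free adapter and buffer. No ligation has taken place in them, and free adapter cuts almost completely at this PEG concentration. It is also exactly the molecule I have been asked about. I can add the enzyme directly.

I will split each lot into equal portions, give one USER II and the other the same volume of buffer, and incubate at 37°C for 15 minutes. After running the gel, I will quantify the intact adapter bands and calculate the cleaved fraction as 1 − (treated intensity / untreated intensity). If the old lot cuts well and the new one matches it, I will approve the delivery. My entry will say that the adapter itself is cleavable, which is all this check is meant to establish.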